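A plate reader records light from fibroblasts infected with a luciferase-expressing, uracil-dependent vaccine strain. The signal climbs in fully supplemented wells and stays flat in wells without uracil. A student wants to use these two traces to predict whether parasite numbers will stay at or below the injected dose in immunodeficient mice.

When light tracks parasite number, doublings equal log2(final/initial signal). Doublings depend on uracil concentration, so two extreme conditions leave the onset of growth unknown. Tissues may supply intermediate amounts, permitting multiplication without reversion, and just three or four net doublings give tenfold expansion.

Therefore, read washed parasites at zero and twofold steps from 0.25 to 512 µM, beside a reporter strain the host tolerates. If growth begins at low micromolar levels or far below that reference, assume replication in vivo. No cutoff is validated, so check burden and survival in a humane pilot lasting at least four weeks.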